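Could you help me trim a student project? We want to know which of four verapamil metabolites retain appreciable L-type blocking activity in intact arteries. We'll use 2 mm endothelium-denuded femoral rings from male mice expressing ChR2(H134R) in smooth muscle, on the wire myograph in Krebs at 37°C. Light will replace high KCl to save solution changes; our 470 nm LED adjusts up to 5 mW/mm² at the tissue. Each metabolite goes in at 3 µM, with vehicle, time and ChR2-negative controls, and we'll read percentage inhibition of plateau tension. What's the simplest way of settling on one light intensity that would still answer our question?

The tempting shortcut is to use full power, so it is worth asking what that could distort. Heating is unlikely to matter much, because a ring presenting about a square millimetre intercepts roughly 5 mW, absorbs only part of it and sits in millilitres of warmed Krebs. Photolysis is also unlikely, since verapamil and its usual metabolites absorb in the ultraviolet, well away from 470 nm. The wall is only tens of micrometres thick, so penetration gives you no reason to turn the lamp up.

The more serious issue is how the calcium gets in. High KCl sets a depolarised voltage and leaves L-type channels to supply most of it, whereas ChR2 conducts some calcium itself and admits sodium, which can favour further entry through sodium-calcium exchange. Calcium is a small share of the photocurrent, but a few percent of tens of picoamps is around a picoamp. Sustained L-type entry in an arterial myocyte is itself only of that order, or a few times more. Bright light could therefore support tension that no L-type blocker can remove, as well as pushing force towards saturation. An active metabolite might then look weak, and your vehicle, time and ChR2-negative controls would all look fine.

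That is a risk rather than a certainty, because it depends on expression in your rings. A tension curve alone cannot settle it, since it does not identify the route of entry.

I would run one short pilot on rings from two or three mice, stepping through about 0.1, 0.3, 1, 2 and 5 mW/mm² at your intended pulse duration, then repeating after equilibration with 10 µM verapamil. Choose the lowest intensity giving a stable, comfortably measurable plateau that verapamil reduces by roughly 90 percent, and fix it for all four metabolites in fresh rings. I am fairly confident such a setting will exist, and it will let you interpret weak inhibition as weak activity at 3 µM.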